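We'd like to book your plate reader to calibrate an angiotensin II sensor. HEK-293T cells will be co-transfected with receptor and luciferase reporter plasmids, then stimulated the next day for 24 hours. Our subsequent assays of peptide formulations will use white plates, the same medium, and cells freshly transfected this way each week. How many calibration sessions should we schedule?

The number depends on whether these are the right cells to calibrate. Transient expression can make this sensor appear over a hundredfold less sensitive than it is with an integrated receptor, probably because plasmid uptake varies between cells. That misleads when the figure is taken as the limit of the design. Your working assays will themselves use fresh transfections, however, so the transient EC50 is the one you need.

Book three sessions, each with an independent transfection. Run vehicle and 1 pM to 10 µM ligand in triplicate, confirm both plateaus, and compare log EC50 across sessions. Then dilute your formulations into the graded part of that curve.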